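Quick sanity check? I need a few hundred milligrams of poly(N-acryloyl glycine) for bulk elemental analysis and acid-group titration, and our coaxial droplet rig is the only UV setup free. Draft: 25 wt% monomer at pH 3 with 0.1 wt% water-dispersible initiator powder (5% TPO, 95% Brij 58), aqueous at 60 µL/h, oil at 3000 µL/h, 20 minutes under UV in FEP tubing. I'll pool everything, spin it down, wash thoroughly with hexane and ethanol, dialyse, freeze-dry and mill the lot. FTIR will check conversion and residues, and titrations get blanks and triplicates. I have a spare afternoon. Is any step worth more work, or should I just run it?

At 60 µL/h and 25 wt%, the rig delivers about 15 mg of monomer per hour. Making 300 mg therefore takes at least 20 hours and 60 mL of oil. An afternoon starts the preparation, but collection must continue well beyond it.

Compared with a bulk solution, each droplet has a large interface and fifty times its volume of oil alongside. TPO is hydrophobic and merely dispersed by the Brij, so some may migrate outward, giving uneven polymerisation or lower conversion. Shells, hollow particles and variable sizes would matter if the particles were the product. Here everything is pooled and milled, and neither elemental composition nor acid content per gram depends appreciably on the original shape or chain length. Poor conversion remains a risk to yield, but dialysis removes unreacted monomer and FTIR is already planned. Optimising the droplets would buy little.

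The analyses will compare the powder with the ideal repeat unit, so foreign mass matters more. Even complete retention of the initiator powder would add only 0.4% relative to the monomer charged. Hexane addresses the oil, and dialysis removes salts. At pH 3 the acid groups are mostly protonated, which limits counterion uptake. Water is the more plausible discrepancy, because a milled polymer bearing acid and amide groups can absorb it from air. A few percent would lower carbon, nitrogen and acid content together, and neither blanks nor triplicates would correct that.

The material also differs from the crosslinked beads for which spinning and washing are routine. No crosslinker is listed, so the chains may dissolve in the water and ethanol present during work-up. Discarding those liquids could discard much of a day's product, whereas keeping them costs almost nothing.

Run the synthesis as drafted, allowing roughly a day of collection. Carry the aqueous phase and the ethanol washes, diluted with water, into dialysis along with any pellet, and dry the milled powder to constant mass before weighing it for analysis. The spare afternoon is best spent getting the rig running.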